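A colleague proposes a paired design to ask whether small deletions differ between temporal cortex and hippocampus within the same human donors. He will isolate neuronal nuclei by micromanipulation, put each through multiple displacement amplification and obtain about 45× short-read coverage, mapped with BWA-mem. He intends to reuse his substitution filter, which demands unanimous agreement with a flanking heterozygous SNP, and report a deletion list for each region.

Pairing controls for differences between donors, but it cannot restore deletions filtered out of both regions. With this chemistry, depth and aligner, a unanimity requirement retains only about 70% of known, phaseable germline deletions, however well it handles substitutions. The corresponding somatic figure has yet to be pinned down.

Retention rises to roughly 85% if the deletion haplotype may carry one reference-looking read, with the other haplotype still free of deletion reads. False discoveries rise as well, so each nucleus then needs its own control. After removing likely chimeras, he can divide candidate counts at each support level, from two up, by the phaseable positions at that coverage. Fitting a constant plus an exponential error decay gives the lowest cutoff with under 10% estimated false calls. Nuclei lacking decay or a converged fit should be excluded.

He should first run both filters on inherited deletions in a few nuclei from each region. If the expected gain appears, he should use the one-read allowance and individual cutoffs throughout.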